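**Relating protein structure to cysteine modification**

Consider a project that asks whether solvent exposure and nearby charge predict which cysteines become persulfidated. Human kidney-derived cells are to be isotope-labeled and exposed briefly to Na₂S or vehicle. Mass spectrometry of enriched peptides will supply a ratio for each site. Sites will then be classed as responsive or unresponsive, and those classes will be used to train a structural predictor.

The classes are meaningful only if the treatment induces persulfidation. In HEK293 cells, 200 μM Na₂S or NaSH for 30 minutes produces a measurable gain at almost no sites, so a predictor trained on such ratios could learn mostly noise. The same exposure to the polysulfide Na₂S₄ produces a gain at nearly all quantified sites.

Experience with the salts differs among laboratories, and the difference is unexplained. Treatments of 1 to 24 hours raise total persulfidation in SH-SY5Y cells, endothelial cells and tenocytes, although that signal does not resolve individual sites. The project should therefore proceed in four stages.

First, pilot Na₂S against vehicle in the intended cells, including Na₂S₄ as a positive control. Quench with trichloroacetic acid, label with iodoacetyl-biotin under denaturing conditions, mix the SILAC samples and digest. Reserve some input, capture the remainder on streptavidin, elute with TCEP and alkylate. Exclude eluted peptides without cysteine. Identification is indirect, because elution removes the extra sulfur.

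Second, calculate each site's response:

Corrected ratio = site ratio ÷ median ratio of non-cysteine peptides in the input.

Centering on the eluate would remove a general increase. Detection alone is also insufficient, since untreated cells supply many putative persulfide peptides.

Third, interpret the pilot. If Na₂S raises the signal, it is usable, although trace polysulfide in the salt prevents attributing the effect to H₂S itself. If neither donor does, examine the reagents, enrichment and normalization. If only Na₂S₄ does, try other sulfide exposures or a total persulfidation assay before calling the cells unresponsive.

Fourth, collect four label-swapped replicates. Class a site as increased when it is quantified in at least three, rises 1.3-fold or more, and reaches p ≤ 0.05 in a one-sample t-test. Sites that fail may still have small changes.

Because this project concerns susceptibility, generate the training data with polysulfide, and do not present the model as predicting endogenous H₂S targets.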